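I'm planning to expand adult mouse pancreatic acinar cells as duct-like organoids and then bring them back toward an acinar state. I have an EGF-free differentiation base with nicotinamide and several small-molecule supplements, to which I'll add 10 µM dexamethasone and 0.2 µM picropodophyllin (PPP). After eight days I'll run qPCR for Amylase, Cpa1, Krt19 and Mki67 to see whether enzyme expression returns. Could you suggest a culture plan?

Give dexamethasone and PPP for the first four days only. At these doses, Amylase and Cpa1 mRNA rise strongly after the drugs are removed, and leaving both in for eight days forfeits that late rise.

1. Use early-passage organoids started from acinar clusters. Avoid expanding them in 10% serum or EGF plus bFGF, which leads to poor recovery.
2. On day 0, collect baseline RNA and feed with base plus both drugs.
3. On day 4, replace the medium with base lacking both. Retain every other supplement, especially nicotinamide.
4. On day 8, harvest and compare Amylase and Cpa1 with baseline. Expect partial recovery.

Krt19 and Mki67 fall whether or not you remove the drugs, so their decline cannot show that the cells have matured.

The reason for the late suppression is unsettled. Cells may respond differently once they become acinar, or long exposure may stress or kill some of them. Withdrawal works in either case, so put the day 4 medium change in your calendar.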